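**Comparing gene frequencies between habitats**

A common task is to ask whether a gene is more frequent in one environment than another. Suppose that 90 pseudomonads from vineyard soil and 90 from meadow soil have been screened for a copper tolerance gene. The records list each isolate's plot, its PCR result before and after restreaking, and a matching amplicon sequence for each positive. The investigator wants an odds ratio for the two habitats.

The odds ratio requires counts of carriers, which these records do not yet provide. Isolates from mixed communities can be accompanied by minute amounts of target DNA that remain amplifiable after several restreaks and give the correct sequence. A comparison of bands may therefore partly compare background DNA.

First assay every positive by replicate qPCR for the target and a single-copy chromosomal gene, with equal DNA inputs, a verified carrier, a noncarrier, and an extraction blank. Confirm specific melting peaks. Compute

R = E_target^ΔCq_target / E_reference^ΔCq_reference,

where ΔCq is carrier minus isolate, and E = 10^(−1/slope) from a plot of Cq against log10 template.

Count isolates near or above 1 as carriers, and those around 0.001 or below with the noncarriers. Resolve intermediate values by testing several colonies. Because these are unvalidated guides, check representative and ambiguous calls by genome sequencing.

Only then calculate the odds in each habitat as carriers divided by noncarriers and take their ratio, allowing for shared plots when estimating uncertainty.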